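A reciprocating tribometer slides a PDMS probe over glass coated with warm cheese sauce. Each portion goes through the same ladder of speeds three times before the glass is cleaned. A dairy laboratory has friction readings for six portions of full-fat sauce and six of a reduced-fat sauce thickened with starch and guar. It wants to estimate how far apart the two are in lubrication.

Sliding and warmth alter the sauce, so its expected friction depends on the pass number. At a given speed, write the reading for product p, portion j and pass k as

μ_pjk = a_p − d_pk + e_pjk.

Here a_p is the friction of nearly intact sauce, d_pk is the fall caused by working, with d_p1 = 0, and e is random error.

Averaging over portions at fixed k shrinks the error and estimates a_p − d_pk, which describes one state. The expected gap between reduced-fat (R) and full-fat (F) sauce is therefore

Δ_k = (a_R − a_F) − (d_Rk − d_Fk).

Pass 1 gives the initial gap directly. If the thickened sauce starts higher and falls further, the second bracket can almost cancel the first. Discarding pass 1 as running-in then makes the sauces look alike, while pooling three passes leaves only about a third of the gap.

So calculate Σ_j μ_pjk/6 and its standard deviation for each pass, and report all three gaps. To test whether d really belongs to the sauce, check that high friction returns with fresh portions on a used probe.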